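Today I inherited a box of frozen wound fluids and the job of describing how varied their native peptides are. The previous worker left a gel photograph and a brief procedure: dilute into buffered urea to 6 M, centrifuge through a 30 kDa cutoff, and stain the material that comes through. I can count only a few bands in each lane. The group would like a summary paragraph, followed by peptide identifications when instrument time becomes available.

A quick summary would call these fluids poor in peptides, when all I know is that urea alone recovered few bands. That preparation understates richness. Sending the old filtrates for mass spectrometry would carry the same loss into the identification lists, so I need to return to the original fluid.

I will thaw one sample and set out three tubes of 100 µL, resisting the temptation to use less because smaller inputs give fewer identifications. Each gets 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. The first has nothing else, the second has RapiGest at 0.05% final, and the third has trifluoroacetic acid at 0.1%. The essential thing is that the additives go in ahead of filtration. They may free peptides from proteins or the membrane, but I should not present that as established.

After 30 minutes on the bench, I will spin the mixtures through buffer-rinsed 30 kDa regenerated cellulose for 30 minutes at 14,000 g. Each filter then gets a 100 µL wash of its extraction buffer, which joins the first filtrate.

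Next comes a silver-stained 10–20% Tricine gel, with about 22 µL per filtrate and 1 µL of unfiltered fluid for reference. If either additive produces a busier lane, I will know that extraction was holding back the old result.

For identifications, I will mix 80 µL of filtrate with 5 µL of 10% formic acid, desalt on StageTips, and run LC-MS/MS undigested. The search needs nonspecific cleavage, allowance for deamidation and oxidised methionine, and a 1% false discovery rate. Unique peptide count will choose the buffer for the rest of the box, since similar protein totals could mislead me.

I also want duplicate filters and repeat injections before calling anything absent. The recipe has only a small evidence base, and counting identifications does not measure absolute recovery. Today's paragraph will describe the photograph as urea-only recovery, with re-extraction pending.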